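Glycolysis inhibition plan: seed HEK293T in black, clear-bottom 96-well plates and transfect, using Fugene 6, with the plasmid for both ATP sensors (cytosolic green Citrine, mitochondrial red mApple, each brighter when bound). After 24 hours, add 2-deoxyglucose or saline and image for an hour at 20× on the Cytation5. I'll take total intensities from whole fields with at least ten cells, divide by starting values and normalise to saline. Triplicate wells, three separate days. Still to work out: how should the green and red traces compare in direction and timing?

I'll start with where the ATP goes. Hexokinase spends cytosolic ATP phosphorylating 2-deoxyglucose, and the product accumulates and inhibits glycolysis. HEK293T cells rely heavily on glycolysis, so green should respond early. Mitochondria lose some pyruvate supply and export ATP in exchange for the rising cytosolic ADP, but they can keep oxidising glutamine, which should cushion the matrix.

Could pH mislead me? Both fluorescent proteins can dim with acidification, and saline won't control for that. It could alter the amplitudes, but reversing the expected direction would take an alkalinisation large enough to outweigh substantial ATP loss, which seems unlikely. The sensors' different response curves likewise mean I shouldn't read their percentage changes as directly comparable ATP changes.

I also wonder about whole-field totals, since medium and plate background will shrink the fractional changes, particularly with only ten cells. That shouldn't reverse either trace, and subtracting a cell-free background before normalising deals with most of it. Saline wells cover shared bleaching and drift.

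I'd expect both traces to fall relative to saline. Green should drop first and more steeply, roughly within 5–15 minutes, then level off, while red should decline more gradually and probably less over the hour. I'm surer of the direction than the lag, which depends on the medium's fuels and the ratio of deoxyglucose to glucose. I'd image every minute or two at first to resolve it.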